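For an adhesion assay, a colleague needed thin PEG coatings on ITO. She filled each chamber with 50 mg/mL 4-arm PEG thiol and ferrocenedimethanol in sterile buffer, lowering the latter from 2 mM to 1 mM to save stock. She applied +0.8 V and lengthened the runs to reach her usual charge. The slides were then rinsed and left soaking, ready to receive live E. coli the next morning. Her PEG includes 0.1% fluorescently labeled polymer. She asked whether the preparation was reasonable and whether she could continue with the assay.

Her preparation is reasonable, and she can continue after the ordinary thickness check.

Trading concentration for time becomes a problem when living cells are suspended in the solution during deposition. They probably reduce the oxidized mediator and return it to the electrode, so that current flows with little crosslinking. In that setting, ferrocenedimethanol below about 2 mM can give almost no gel despite a normal total charge.

Her bacteria arrive the morning after the coating is made. While the potential was applied, the chamber held only polymer, mediator and buffer, so there were no cells to divert the oxidant. The threshold does not apply, and this kind of gel can form at 0.5 mM when cells are absent. Matching charge is a sensible first estimate for the longer run.

She should finish in the normal way.

1. Confirm from the saved traces that Q = ∫I dt reached the intended value on each slide. If the exposed areas differ, compare charge per unit area.
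2. Complete the soak with a change of buffer, to clear residual mediator and loose polymer before the assay.
3. Take confocal stacks at a few positions on a representative slide. The labeled PEG will show both coverage and thickness.
4. Compare that thickness with what the assay requires. An exact match to earlier batches is not guaranteed, because oxidized mediator has longer to diffuse away in a slower run.
5. If a thicker or thinner coating is needed, lengthen or shorten the deposition at the same concentration and potential.
6. Record the concentration, duration, charge and thickness as the working recipe, and add the bacteria as scheduled.

She has no reason to raise the mediator to 5 mM, run a concentration series or prepare bead controls. The choice of concentration would need another look if she later mixed live bacteria into the solution before depositing it.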